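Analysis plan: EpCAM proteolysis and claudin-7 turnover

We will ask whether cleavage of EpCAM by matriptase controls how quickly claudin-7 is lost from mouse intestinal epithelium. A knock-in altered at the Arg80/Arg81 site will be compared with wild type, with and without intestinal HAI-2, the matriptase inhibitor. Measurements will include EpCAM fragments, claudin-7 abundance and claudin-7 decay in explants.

Mice carrying alanines at both positions resemble Epcam knockouts, despite normal EpCAM abundance and localization. Claudin-7 changes in their severely leaky intestines could not be attributed specifically to blocked cleavage. We will therefore use R80L, which causes milder, later disease.

Allele qualification will precede rescue crosses. After checking resistance by co-expression with matriptase, we will compare homozygotes with wild-type littermates, Epcam knockouts and intestinal matriptase knockouts. We will record survival and assess gut histology and permeability at about three weeks, requiring that these measures distinguish the two knockouts.

Claudin-7 decay will be analyzed against the cleaved fraction of EpCAM measured in tissue. R80L eliminates around four-fifths or more of the excess cleavage caused by HAI-2 loss, but some persists despite apparently complete resistance in cells.

HAI-2-deficient groups and their age-matched controls will be sampled in the first days of life, because deficient pups die at about a week even with R80L. A group also lacking intestinal matriptase will test protease dependence.

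Turnover experiments will proceed only if the allele is clearly distinguishable from the Epcam knockout.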